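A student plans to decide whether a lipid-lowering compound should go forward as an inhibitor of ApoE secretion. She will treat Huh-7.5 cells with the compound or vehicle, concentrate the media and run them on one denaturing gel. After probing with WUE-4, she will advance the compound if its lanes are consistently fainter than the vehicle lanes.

Her decision rests on WUE-4 intensity, and this antibody gives less signal from Huh-7.5 ApoE that carries sialic acid, even after denaturation.

**1. Why doesn't the vehicle lane protect her?**

A bias cancels only if both lanes share it equally. These cells already secrete sialylated ApoE, and treatment can alter sialylation. A compound that increased it could look like an inhibitor while secretion stayed constant.

**2. What should she do?**

She should incubate all the concentrated media, vehicle included, with neuraminidase for one hour at 37°C before SDS-PAGE. Buffer-only mock digests go alongside, so she can confirm that the enzyme collapses the upper bands into a faster one.

**3. Why does sialic acid reduce the signal, and must she find out first?**

It may weaken antibody binding. Alternatively, desialylated ApoE may stay on the membrane better or be easier to measure as one band. Digestion improves detection whichever explanation holds, so she should proceed and advance the compound only if the decrease appears in the digested samples.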